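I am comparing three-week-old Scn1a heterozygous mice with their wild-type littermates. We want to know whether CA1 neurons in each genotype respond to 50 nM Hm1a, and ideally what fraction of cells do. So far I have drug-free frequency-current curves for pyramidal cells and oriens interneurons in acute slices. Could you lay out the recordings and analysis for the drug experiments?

Build the comparison around synaptic stimulation near threshold. Frequency-current curves can label responsive cells as unaffected, probably because current delivered at the soma skips dendritic amplification.

1. Prepare angled parasagittal slices. Record in whole-cell current clamp around −60 mV, limiting holding current to 50 pA and omitting synaptic antagonists.
2. Place the stimulator on the Schaffer collaterals. These excite pyramidal cells, which then excite oriens interneurons. Alveus stimulation lets you skip that relay.
3. Titrate each cell to four to six spikes per ten shocks at 1 Hz.
4. Apply Hm1a and retest at the identical intensity. This step matters most, because the probability change is your main result.
5. Titrate back to 50% and calculate final intensity divided by initial intensity. Values under one mean increased excitability.
6. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Alveus-driven interneurons should shift about 3 mV negative.
7. Recheck threshold using 10 ms somatic pulses at rheobase, remembering that these can conceal genotype differences.

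In wild types, anticipate higher spike probability in both populations, with inhibition left intact. Heterozygous interneurons may respond normally while mutant pyramidal cells show no rise, so do not translate responses into NaV1.1 abundance. NaV1.2, NaV1.3 and upstream neurons may contribute. Follow the fiber volley and field EPSP slope to catch input changes.

Estimating a responder fraction takes more trials than comparing means. For probabilities p1 before and p2 after, with n independent trials each, the change has standard error sqrt[(p1(1−p1) + p2(1−p2))/n]. That is around 0.22 with ten trials and 0.10 with fifty. Collect fifty, and count a cell only if its change exceeds both two standard errors and the range in time-matched vehicle recordings. This rule is sensible but unvalidated, so measure drift on your own rig first.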